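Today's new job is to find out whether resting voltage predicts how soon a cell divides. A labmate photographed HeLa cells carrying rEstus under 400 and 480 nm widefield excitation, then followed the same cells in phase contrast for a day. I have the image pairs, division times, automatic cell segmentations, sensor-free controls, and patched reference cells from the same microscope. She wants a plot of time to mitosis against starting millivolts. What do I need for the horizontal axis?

The plot depends on differences between individual cells, and full-cell segmentations could manufacture those. Sensor in internal compartments, probably acidic ones, can be hidden at 480 nm yet contribute plenty at 400 nm. Cells with more of it look more depolarized. If that load changes through the cell cycle, I could get a convincing but false trend. Sensor-free controls cannot reveal it, and whole-cell calibration absorbs only its average.

So I need membrane pixels. I'll follow each 480 nm outline with a strip as wide as the rim, then cut away any portion that meets a 400 nm spot. From that one pixel set I get R = (F480 − background480)/(F400 − background400). I'll remeasure the patched cells likewise, fit a sigmoid of R against voltage, and invert it, flagging estimates near its flat ends.

This advice rests on qualitative observations in HEK293T, so I must look through both HeLa channels myself and see whether thicker strips lower R. Division times get merged in last.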